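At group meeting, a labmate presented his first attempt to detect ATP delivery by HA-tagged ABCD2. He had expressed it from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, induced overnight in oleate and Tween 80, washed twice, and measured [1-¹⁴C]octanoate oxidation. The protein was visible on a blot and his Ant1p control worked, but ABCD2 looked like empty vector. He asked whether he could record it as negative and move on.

That conclusion is premature, because his medium can hide ABCD2 activity. Oleate becomes oleoyl-CoA, a good ABCD2 substrate that seems to compete with ATP. Washing does not cure this. Nor does the Ant1p control vouch for the medium, since Ant1p stays detectable on oleate.

He should repeat the experiment with ethanol-grown cells, which have enough β-oxidation capacity despite weaker induction. After at least 24 hours in selective 0.5% glucose, each strain should grow overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract and 25 mM potassium phosphate at pH 6, with required supplements. Both oleate and Tween 80, itself an oleate ester, must be left out. He can then run the same assay against empty vector grown alongside.

The competition explanation comes from intact cells, and changing carbon source also affects expression and metabolism. He should therefore include ethanol cultures with oleate added back, where any gain should diminish. A positive would still need a peroxisomal ATP sensor measurement, since oxidation also depends on CoA.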